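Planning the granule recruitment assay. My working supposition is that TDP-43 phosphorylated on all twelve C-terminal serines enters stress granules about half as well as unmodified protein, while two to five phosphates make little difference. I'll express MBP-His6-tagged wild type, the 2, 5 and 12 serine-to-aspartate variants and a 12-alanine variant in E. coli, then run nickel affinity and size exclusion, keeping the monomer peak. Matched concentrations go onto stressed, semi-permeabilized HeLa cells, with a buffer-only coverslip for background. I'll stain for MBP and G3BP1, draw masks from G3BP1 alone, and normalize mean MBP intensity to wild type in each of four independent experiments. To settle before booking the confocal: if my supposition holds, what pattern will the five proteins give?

Masks drawn from G3BP1 alone keep granule selection independent of TDP-43 signal, and all five proteins carry the same tag, so background-subtracted MBP intensity should track recruitment. Starting from matched concentrations of monomer also means that differences shouldn't reflect preformed aggregates. E. coli will leave the tail essentially unphosphorylated, making wild type my unmodified reference.

Will aspartate stand in well enough for phosphoserine? It carries one negative charge, against roughly one and a half to two for a phosphate, so twelve aspartates supply the charge of roughly six to eight phosphates. For the pattern to fail, the effect would have to need nearly the full charge, or specific recognition of phosphate groups. This tail is largely disordered and associates through many weak contacts, so a graded response to charge is more likely, and twelve added charges is a large change for such a sparsely charged sequence. The weaker mimic may soften the drop, but it shouldn't reorder the proteins.

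The 2D and 5D variants add less charge than the two to five phosphates I already suppose to matter little. The 12A variant changes the same sites without adding charge, so it should remain well recruited.

With wild type set to 1, I expect 2D, 5D and 12A all to be near 1, and 12D alone to be clearly reduced, at roughly 0.5 or somewhat above.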